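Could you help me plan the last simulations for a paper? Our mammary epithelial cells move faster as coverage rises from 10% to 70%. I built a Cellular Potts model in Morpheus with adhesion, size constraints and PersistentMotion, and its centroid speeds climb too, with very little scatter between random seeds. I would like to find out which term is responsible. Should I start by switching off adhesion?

Leave adhesion until you know your simulated cells stay whole. Propelled cells can break apart and pass through each other, raising speed in every seed while centroid tracks look normal.

Replay your 70% runs with individual cell colours, and count connected pieces per cell, joining across periodic edges. Next, add ConnectivityConstraint, change nothing else, and repeat all coverages. Check that solitary cells still move realistically.

Your curve could turn downward. If the rise disappears along with the fragments, treat it as numerical. If intact cells still accelerate, start removing terms.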